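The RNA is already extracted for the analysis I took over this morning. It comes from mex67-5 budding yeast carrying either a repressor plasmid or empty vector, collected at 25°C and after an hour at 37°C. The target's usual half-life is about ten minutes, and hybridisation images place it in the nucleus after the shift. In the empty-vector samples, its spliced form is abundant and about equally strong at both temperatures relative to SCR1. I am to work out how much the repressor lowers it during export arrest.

I should use these samples as they are and compare the repressor directly with empty vector. For each one I will divide spliced target by SCR1 to get S, staying within the assay's quantitative range. The answer is 1 − S(repressor)/S(empty vector) for the 37°C pair.

I would hesitate if arresting export had drained the control. That can happen when the nuclear exosome destroys retained transcripts, and it leaves too little mRNA to reveal any additional loss. In that case I would move to mex67-5 rrp6Δ and check for recovery myself, since labs have had mixed outcomes with it. My control, however, has kept its spliced RNA, so there is plenty of room to see a severalfold decrease and no reason to build another strain.

Nor is leftover cytoplasmic message a likely explanation for that signal. At the usual decay rate, the fraction surviving is about 2^(−60/10), or under 2%, and the images support nuclear retention. I will also calculate repression at 25°C, because a constitutively expressed repressor was already acting before the shift.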